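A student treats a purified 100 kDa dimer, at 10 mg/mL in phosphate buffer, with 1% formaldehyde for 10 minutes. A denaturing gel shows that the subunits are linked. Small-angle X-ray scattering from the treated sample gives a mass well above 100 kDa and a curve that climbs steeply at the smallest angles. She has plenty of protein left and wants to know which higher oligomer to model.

**Should she model a higher oligomer yet?**

No. The 1% formaldehyde used on cells can aggregate purified protein within 10 minutes, so her treatment may have created the extra mass. Linked subunits on a gel do not demonstrate preserved shape.

**How should she prepare the next sample?**

She should switch to BS³, which at 1-10 mM usually preserves scattering for up to an hour. She can dissolve it freshly in amine-free buffer near pH 7.4, try 1 mM for times around 30 minutes, and quench with 20-50 mM Tris, pH 8. The mildest treatment giving enough linkage is best. If she must use formaldehyde, she should try 0.1% for only 10-20 minutes and quench with 500 mM Tris, pH 8.

**How will she know it worked?**

Few proteins have been examined this way, so she must overlay background-subtracted curves from treated and untreated aliquots. Extra intensity at scattering vectors below about 0.5 nm⁻¹ disqualifies the treatment. An oligomer deserves modelling only if the untreated protein also shows it.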